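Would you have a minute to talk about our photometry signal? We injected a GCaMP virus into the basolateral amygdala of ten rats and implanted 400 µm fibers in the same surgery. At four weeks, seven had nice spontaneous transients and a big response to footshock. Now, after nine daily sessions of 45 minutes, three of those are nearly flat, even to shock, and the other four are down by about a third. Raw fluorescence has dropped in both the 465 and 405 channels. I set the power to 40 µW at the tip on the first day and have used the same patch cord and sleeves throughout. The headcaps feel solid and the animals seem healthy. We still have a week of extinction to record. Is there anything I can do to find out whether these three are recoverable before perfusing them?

Yes, and I'd check the light path first. A drop in both channels across animals sharing one cord suggests dirty ferrules, worn sleeves or a damaged cord, all of which are fixable. In order of likelihood:

1. The connection has deteriorated. Measure power at the tip for each wavelength at your original settings, flexing the cord gently to reveal any break. Clean the cord and implant faces with isopropanol on a lint-free swab, inspect them for chips or cement, and use new sleeves, checking that the ferrules meet without a gap. Do this even if you still read 40 µW, because that measurement misses losses at the implant. If power stays low or fluctuates, swap in a spare cord, ideally prebleached.
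2. The GCaMP has bleached. This is possible over nine daily sessions, though 40 µW is modest, and it explains losing a third better than going flat. Plot each rat's raw baseline by day. A steady decline fits bleaching or gradual wear, whereas a sudden step suggests something mechanical. Bleaching should partly recover after several days without light.
3. The fiber has shifted or the tissue has changed, through gliosis or overexpression. A solid headcap doesn't exclude these, and they are unlikely to reverse.

For the quickest test, record one good rat and the three flat ones for five minutes before and after cleaning and changing sleeves. Do it outside the conditioning context and look for spontaneous transients. Avoid extra shocks, which could alter extinction, and save an air puff or startle test until afterward.

If the signal returns, carry on, note the hardware change, and calculate dF/F within each session, being cautious about comparing amplitudes across days. Turn the LEDs on only for the period you need, and resist raising the power, which speeds bleaching.

If they stay flat, run them through extinction tethered with the LEDs off, which preserves their behavioral data and doubles as a rest. Retest at the end of the week, and if there is still nothing, perfuse and check tip placement, expression and cell health.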